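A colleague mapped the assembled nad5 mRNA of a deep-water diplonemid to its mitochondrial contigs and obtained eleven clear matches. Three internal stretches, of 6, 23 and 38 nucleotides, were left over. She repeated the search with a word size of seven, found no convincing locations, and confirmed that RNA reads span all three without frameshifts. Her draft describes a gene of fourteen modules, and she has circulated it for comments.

The evidence so far supports eleven located modules. Her checks show that the stretches belong to the mRNA, but heavily edited module ends would pass them too. Clusters of A-to-I and C-to-U changes truncate alignments and can disrupt even seven-base seeds.

For each gap, she should retrieve the DNA just past the upstream hit and just ahead of the downstream hit, in transcript orientation and slightly longer than the gap. After collapsing G into A and T into C in all sequences, she should extend both hits without indels. In the original letters, every mismatch should be genomic A against cDNA G or genomic C against cDNA T. Residual T runs may reflect uridine addition.

Each gap needs its own verdict. Six recoded bases fit by chance about once in 64 tries at equal base frequencies, whereas a full fit of either longer stretch would be persuasive. Such fits enlarge existing modules, subject to checks against DNA reads and precursor RNA. Anything left needs an equally tolerant search of all contigs and raw DNA reads, and should stay unassigned until located.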